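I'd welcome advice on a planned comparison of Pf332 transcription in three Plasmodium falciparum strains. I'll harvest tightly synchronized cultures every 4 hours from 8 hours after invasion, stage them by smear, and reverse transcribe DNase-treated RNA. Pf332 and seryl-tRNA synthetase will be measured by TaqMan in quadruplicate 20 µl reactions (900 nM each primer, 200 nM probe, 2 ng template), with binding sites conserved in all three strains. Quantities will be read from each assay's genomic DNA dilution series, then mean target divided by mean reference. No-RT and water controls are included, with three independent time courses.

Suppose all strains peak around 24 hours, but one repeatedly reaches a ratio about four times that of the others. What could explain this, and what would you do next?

A TaqMan ratio compares the steady-state abundance of two RNAs. Separate standard curves account for each assay's amplification efficiency, and division by the reference largely removes differences in RNA input. Conserved binding sites exclude mismatches, while clean no-RT controls exclude meaningful DNA carryover. A fourfold difference is about two cycles, well beyond normal replicate scatter.

Stage could matter for a gene whose expression changes so much through the cycle. However, you have tight synchrony, smears and four-hourly samples, and all strains peak together. A modest timing offset is unlikely to create a fourfold gap in three independent courses.

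The likeliest reading is therefore that this strain really accumulates more Pf332 mRNA. It could carry extra gene copies, transcribe each copy more actively because of promoter or chromatin differences, or degrade the message more slowly. Lower seryl-tRNA synthetase expression would also raise the ratio, but a fourfold drop is less likely and should be visible in your existing data as reference signals roughly two cycles later at equal input and stage.

After looking at those values, I would measure Pf332 copy number in genomic DNA from each strain, using the same two assays. Amplifications are common in cultured P. falciparum, and this is a quick test. Use one common DNA standard with a single copy of each gene, because calibrating each strain against its own DNA would cancel any dosage difference and give expression per copy.

About four copies against one would suggest that dosage is sufficient, two would explain roughly half the difference on a fold scale, and equal numbers would point to regulation or RNA stability. Nascent RNA labelling could then separate faster synthesis from slower decay. Finally, immunoblot stage-matched parasites, using a gel suited to this very large protein, to learn whether the extra message yields extra Pf332.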